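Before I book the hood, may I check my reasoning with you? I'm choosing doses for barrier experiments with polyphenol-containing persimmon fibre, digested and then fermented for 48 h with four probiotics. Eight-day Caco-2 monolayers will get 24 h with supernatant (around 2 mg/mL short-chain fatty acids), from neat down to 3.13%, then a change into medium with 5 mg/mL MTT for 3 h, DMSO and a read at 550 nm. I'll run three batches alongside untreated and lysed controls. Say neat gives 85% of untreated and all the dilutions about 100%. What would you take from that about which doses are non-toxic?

Picture what your cells experience. At eight days they are confluent and partly differentiated. Within minutes of meeting neat supernatant, they are taking up short-chain fatty acids from a roughly 25–30 mM solution, probably mostly acetate, and pumping out the accompanying protons. They then spend a day without normal medium, so a modest metabolic dip would be unsurprising. At 50% and below, they have more nutrients and buffering and less acid to handle.

Could some die while the signal stays high? Polyphenols can reduce MTT directly, but your medium change removes most of them before the dye arrives. Fermentation products could also stimulate the survivors, and that might persist into the three-hour incubation. However, either effect would have to cancel cell loss almost exactly at every dose across a sixteenfold range. Appreciable inflation would more likely push some doses above 100%, so your flat plateau argues against it.

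The cells then sit in MTT, accumulating formazan until DMSO dissolves them. Check whether 5 mg/mL is your stock or final concentration, since about 0.5 mg/mL final is usual. The higher level would stress them more, but untreated wells share that exposure, so it is unlikely to create this pattern.

I would take 3.13–50% as non-toxic over 24 hours by this assay. Neat supernatant shows a mild reduction, above the conventional 70% cytotoxicity cut-off, which could reflect either slower metabolism or a little cell loss. I would use 50% as the top dose for the barrier work, since even small losses can make a monolayer leak. Go ahead and book the hood.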